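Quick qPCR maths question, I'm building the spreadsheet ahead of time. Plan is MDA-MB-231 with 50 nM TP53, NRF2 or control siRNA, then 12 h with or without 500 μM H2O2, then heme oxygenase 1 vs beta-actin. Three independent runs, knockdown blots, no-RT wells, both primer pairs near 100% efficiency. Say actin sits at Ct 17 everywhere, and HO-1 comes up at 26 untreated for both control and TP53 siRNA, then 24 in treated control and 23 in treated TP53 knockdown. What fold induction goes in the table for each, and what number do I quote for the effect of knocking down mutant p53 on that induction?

Control ΔCt goes from 9 to 7, giving 4-fold induction, and TP53 knockdown goes from 9 to 6, giving 8-fold. The ratio of those inductions is 2.

Another oxidant might engage NRF2 differently, but that would only matter if you were claiming this number for oxidative stress in general. Both groups get the same peroxide dose for the same time, so it doesn't affect your comparison.

Enter 4 and 8, and quote a 2-fold greater H2O2 induction of HO-1 after mutant p53 knockdown, with untreated expression unchanged. Calculate the difference in ΔΔCt for each run, do the statistics on those three values, then convert the mean and interval to folds.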